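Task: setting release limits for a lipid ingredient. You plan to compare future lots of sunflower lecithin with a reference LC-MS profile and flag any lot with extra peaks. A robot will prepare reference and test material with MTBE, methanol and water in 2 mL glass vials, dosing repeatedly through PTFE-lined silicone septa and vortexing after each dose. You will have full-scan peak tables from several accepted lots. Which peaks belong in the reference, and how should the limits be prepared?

Likely problem: This preparation adds intense polysiloxane peaks, mainly from the septa. A reference built on it would treat material from the caps as part of the lecithin. The PTFE lining does not prevent this, and neither does keeping the solvents away from plastics.

Check: Before setting any limits, put blanks through the entire robot sequence, with all its punctures and vortexing. Use your present septa for some and plain PTFE discs without backing for the others. Compare the ion series whose members lie 74.019 Da apart. If it is low in both, your septa can stay. If it is high in both, look to the solvents, the other vials and the LC system. If it falls sharply with discs, make the following changes.

1. Replace the septa with plain discs. This is the change that counts most, and you can expect peaks more than 100 times lower. PTFE/red rubber gains only about tenfold.
2. Mount a conical side-port needle (point style 5). Blunt needles occasionally core the discs, causing clogs or debris, and narrower conical needles with a bottom port still clog now and then. These comparisons are qualitative, but the side port works consistently.
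3. Add labeled internal standards before extraction, and hold queued vials at 4°C. The discs are workable for quantitative extraction this way, although they do not reseal.
4. Weigh a pierced vial of solvent before and after the longest time in the queue. Steady ratios to standards do not rule out evaporation. If the loss matters, try reducing the queue time first.

Setting the limits: It is not known how much polysiloxanes affect lipid signals or identifications, so do not assume that striking them from a table gives the same profile as a clean extraction. Fix the closure and needle first, extract the accepted lots with that setup, and derive the limits from those runs.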